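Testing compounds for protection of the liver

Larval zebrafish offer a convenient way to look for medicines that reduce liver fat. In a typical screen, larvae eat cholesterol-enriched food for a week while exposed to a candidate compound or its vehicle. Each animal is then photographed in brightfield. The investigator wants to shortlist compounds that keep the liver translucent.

Every group should spend about 48 hours without food before photography. Around a third of susceptible larvae can look clear when freshly fed, mimicking protection, and a single day's fast helps little. After two days, nearly all responders are dark, making a translucent liver more informative.

Include equally fasted larvae on plain food, which should stay clear, and verify hits with Oil Red O. Because support for this interval is modest, first image vehicle-treated larvae on both diets at 0, 24 and 48 hours. Describe hits as reducing fasting-associated steatosis.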